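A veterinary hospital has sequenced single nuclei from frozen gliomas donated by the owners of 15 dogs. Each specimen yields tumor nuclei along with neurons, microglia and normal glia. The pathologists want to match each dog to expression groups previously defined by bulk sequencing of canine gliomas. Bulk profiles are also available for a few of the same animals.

Write bulk expression as B = Σ wₖeₖ, where eₖ is cell type k's profile and wₖ is its share of tissue RNA. Ignoring platform effects, pooled nuclei give P = Σ vₖeₖ. Sampling, nuclear recovery and RNA content make v differ from w, so pooling need not reproduce B, and excess neurons push P toward brain-rich references. If group identity lies in the neoplastic term, keep that term alone: identify neoplastic nuclei by markers and inferred copy number, sum their raw counts, then normalize and classify. Findings across labs are mixed, so check both sums against the dogs' bulk profiles.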